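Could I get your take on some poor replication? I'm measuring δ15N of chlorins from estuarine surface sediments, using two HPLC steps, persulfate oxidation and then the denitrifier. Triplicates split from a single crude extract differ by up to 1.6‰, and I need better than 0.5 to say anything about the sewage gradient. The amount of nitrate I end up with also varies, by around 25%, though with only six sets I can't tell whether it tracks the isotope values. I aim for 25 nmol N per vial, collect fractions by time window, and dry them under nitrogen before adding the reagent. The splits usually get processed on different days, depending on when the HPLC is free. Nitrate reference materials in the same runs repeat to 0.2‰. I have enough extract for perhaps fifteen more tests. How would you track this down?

My best bet is that your time windows are clipping the peak as retention shifts between days. Isotopes fractionate across an HPLC peak, so this would explain both symptoms. Overlay your existing chromatograms with the collection times first, and if the cuts wander, collect baseline to baseline by absorbance.

Next likeliest is a variable blank, which nitrate standards won't reveal because they skip the HPLC and oxidation. Residual acetonitrile or ammonium buffer is especially troublesome, so use nitrogen-free solvents in the last step and fresh, recrystallized persulfate. Third is incomplete oxidation, from leftover solvent or possibly too little base, which persulfate consumes as it decomposes. Dry thoroughly in a thin layer, vortex with 0.05 M potassium persulfate in 0.5 M NaOH and autoclave for an hour.

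Compare nitrate yield with the amount predicted from each fraction's absorbance, at four N per chlorin. Variable pigment with steady conversion indicates clipping or degradation, excess N indicates contamination, and a shortfall indicates poor oxidation. The reagent alone may not fully convert natural extracts, so if a shortfall persists, compare splits with and without six hours of UV in dichloromethane before drying.

I'd purify five tests' worth, pool it and oxidize five aliquots across two days, with reagent and full procedural blanks. Scatter there implicates drying or oxidation. If they agree, run three splits on one day and three on separate days, collecting whole peaks, and save four to confirm the fix.

Store aliquots dry, dark and frozen, since degradation moves pigment outside your window. If scatter persists, try 50 to 100 nmol per oxidation to dilute the blank.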